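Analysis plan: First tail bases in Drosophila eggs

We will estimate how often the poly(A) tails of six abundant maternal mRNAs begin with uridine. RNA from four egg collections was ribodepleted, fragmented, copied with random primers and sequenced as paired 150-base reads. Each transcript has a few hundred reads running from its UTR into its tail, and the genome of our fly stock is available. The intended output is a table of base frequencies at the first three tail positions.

Tabulate the bases by position directly from the existing reads. An additional preparation would be needed if the tails had been recovered by 3′ adapter ligation and gene-specific PCR, since those amplicons can show far more junction uridine than other methods do. These libraries were randomly primed from fragmented, ribodepleted RNA, so that step is absent and the ordinary count suits the question.

We will merge overlapping mates, count each fragment once and align to the stock's genome to locate the end of the templated sequence. Bases matching the genome will be assigned to the UTR, and junctions where genomic adenosines make the boundary ambiguous will be noted. After standard adapter and quality trimming, the uridine frequency at each of the three positions will be the number of tails with uridine there divided by the number reaching that position.

We will report counts, proportions and binomial confidence intervals for each transcript and collection. These values will stand as our estimates of composition at the start of the tail.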